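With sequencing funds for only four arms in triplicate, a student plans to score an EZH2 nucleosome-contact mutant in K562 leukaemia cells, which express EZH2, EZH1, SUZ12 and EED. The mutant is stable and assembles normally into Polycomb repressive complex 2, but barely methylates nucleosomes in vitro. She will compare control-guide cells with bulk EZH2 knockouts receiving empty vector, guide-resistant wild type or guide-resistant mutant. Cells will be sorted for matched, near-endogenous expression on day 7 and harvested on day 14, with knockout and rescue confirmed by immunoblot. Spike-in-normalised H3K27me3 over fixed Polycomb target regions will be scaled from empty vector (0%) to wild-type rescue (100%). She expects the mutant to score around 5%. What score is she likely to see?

Her 5% estimate assumes that the mutant adds a little activity to a fixed empty-vector baseline, so it depends on what sets that baseline and whether it stays fixed.

Leftover H3K27me3 from before editing should contribute little, since K562 cells divide about daily and two weeks allows extensive dilution. Unedited cells in the bulk knockout will contribute, but should do so similarly across the three knockout arms. Spike-in normalisation preserves global differences, and matched expression removes dosage as an explanation.

That leaves EZH1. With EZH2 gone, it has SUZ12 and EED to itself and can maintain some H3K27me3, particularly at the Polycomb targets she is scoring. Her 0% therefore includes EZH1 activity. The mutant is stable and assembles normally, so it should compete for those same partners and tie them up in nearly inactive complexes. Empty vector does not do this. Near-endogenous expression does not remove the problem, since EZH2 at that level normally takes most of the complex in proliferating cells.

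The score thus reflects what the mutant adds minus what it displaces. For illustration, suppose wild-type rescue gives 100 units and empty vector gives 20. If the mutant supplies 4 units but halves that residual signal, the total is 14, and the score is (14 − 20)/(100 − 20), or about −8%. A small positive score remains possible if EZH1 contributes very little or its partners are in excess, and neither has been measured here. But a mutant that barely methylates needs to displace only a little EZH1 activity to cancel its own contribution.

She is most likely to see a score below 0%, with the mutant carrying less H3K27me3 than empty vector. The size is uncertain, and she should keep the negative value rather than clip it to zero or treat it as a failed rescue.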